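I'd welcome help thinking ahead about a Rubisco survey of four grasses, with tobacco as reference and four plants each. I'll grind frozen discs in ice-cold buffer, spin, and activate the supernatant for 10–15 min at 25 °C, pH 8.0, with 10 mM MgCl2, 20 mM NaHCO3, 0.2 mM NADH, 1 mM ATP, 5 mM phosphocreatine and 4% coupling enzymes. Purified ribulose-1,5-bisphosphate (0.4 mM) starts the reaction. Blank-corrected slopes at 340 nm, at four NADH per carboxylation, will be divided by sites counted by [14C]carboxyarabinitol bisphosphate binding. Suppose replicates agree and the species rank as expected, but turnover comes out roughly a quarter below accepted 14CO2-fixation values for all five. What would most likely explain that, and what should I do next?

Your assay reports carboxylation indirectly. Each 3-phosphoglycerate consumes one NADH at glyceraldehyde-3-phosphate dehydrogenase and another at glycerol-3-phosphate dehydrogenase, so four NADH per carboxylation holds only if the whole chain keeps pace. If intermediates accumulate and the effective yield is three, turnover reads a quarter low. Radiolabel fixation needs no such chain.

The likeliest explanation is therefore a systematic under-reading by the coupled assay. Could leaf compounds be inhibiting the coupling enzymes? They would have to remain potent after dilution into the assay and act about equally in tobacco and four grasses, so the shared assay chemistry is a much better candidate. Your activation conditions and bicarbonate should be adequate.

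Next, double the coupling enzymes to see whether the slope rises, and add a known amount of 3-phosphoglycerate to the complete mixture, expecting rapid consumption of two NADH per molecule. Verify the path length if you use plates. Then assay a few extracts by both methods. Your species comparison should stand, but report absolute turnover as NADH-linked values until you have that calibration.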